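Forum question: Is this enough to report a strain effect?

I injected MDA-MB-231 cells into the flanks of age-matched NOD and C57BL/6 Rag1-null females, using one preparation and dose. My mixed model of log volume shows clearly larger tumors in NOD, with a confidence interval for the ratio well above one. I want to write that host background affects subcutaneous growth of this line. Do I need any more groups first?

Best answer: No, your design supports that sentence. A second implantation site becomes necessary when you find no difference and want to conclude that background matters little, or when you want to advise on hosts for another site. Either the flank or the mammary fat pad can hide a host effect that the other reveals. Your effect is already visible, and your claim names the site where you measured it. Report the NOD-to-C57BL/6 volume ratio with its confidence interval, give the dose and time, and keep the word "subcutaneous."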